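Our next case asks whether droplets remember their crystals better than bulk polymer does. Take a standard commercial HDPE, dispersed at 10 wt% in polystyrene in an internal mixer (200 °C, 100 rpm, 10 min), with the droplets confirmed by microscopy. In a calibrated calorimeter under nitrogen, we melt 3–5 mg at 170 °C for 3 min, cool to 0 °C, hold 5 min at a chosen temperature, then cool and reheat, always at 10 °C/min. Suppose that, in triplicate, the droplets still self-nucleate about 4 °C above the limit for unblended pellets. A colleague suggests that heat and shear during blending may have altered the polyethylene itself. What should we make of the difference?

If crediting the droplets proved wrong, the step hidden from calibration, microscopy and triplicates would be mixing, which the pellets never underwent. Oxidation, branching or crosslinking could in principle prolong melt memory. However, commercial HDPE is normally stabilised, has already been extruded, and tolerates 200 °C well. Linear polyethylene has very little melt memory, and extending it by 4 °C would take substantial chemical change, far beyond the slight damage likely in ten minutes. Shear orientation should relax during melting at 170 °C. Neat HDPE given the same mixing would settle the point, and would probably behave like the pellets.

A second consideration is how memory is detected. Self-nuclei register only when they raise the crystallisation temperature. Bulk HDPE contains efficient foreign nuclei that can mask weak survivors, whereas droplets lacking those impurities cool further and can reveal them. This could contribute, but it is itself a consequence of dispersion.

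The difference is therefore best read as a real effect of dispersing the polyethylene, with processing damage an unlikely cause. The droplets show detectable memory about 4 °C higher than bulk, although these scans alone cannot say whether the interface stabilises the surviving order or isolation makes it easier to see.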